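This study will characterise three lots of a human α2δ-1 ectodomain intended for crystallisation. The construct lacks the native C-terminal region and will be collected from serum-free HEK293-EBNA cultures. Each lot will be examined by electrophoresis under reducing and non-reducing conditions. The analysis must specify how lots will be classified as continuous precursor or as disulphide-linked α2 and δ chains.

A lower band after reduction can arise when a linked chain departs, but this protein also migrates about 20 kDa lower while mostly uncleaved, by an unknown mechanism. Neither the direction nor the size of the shift will therefore count towards classification.

The primary readout will be the location of δ. Equally heated aliquots, with and without DTT, will be resolved on gels retaining 10–25 kDa products and immunoblotted for δ. We expect the signal to remain in the shifted main band. Transfer to a small band will indicate cleavage.

For confirmation, aliquots will be incubated in PBS with or without 10 mM DTT overnight at 4 °C, desalted, and analysed by linear-mode MALDI-TOF in sinapinic acid. Mass loss will be calculated as measured unreduced mass minus measured reduced mass. Discordant lots will first be retested with denaturing reduction, since incomplete reduction could mask cleavage. Exact cleaved fractions will not be reported.

Lots whose main species loses δ signal and the corresponding mass will be classified as cleaved. Those retaining both will be classified as predominantly precursor.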